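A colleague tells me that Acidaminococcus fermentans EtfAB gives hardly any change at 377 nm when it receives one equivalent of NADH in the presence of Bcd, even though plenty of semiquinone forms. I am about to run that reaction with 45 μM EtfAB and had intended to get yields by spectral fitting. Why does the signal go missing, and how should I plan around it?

Binding to Bcd probably weakens the radical's absorbance, since mixing the two can lower the 377 nm reading by about 5%. However, other flavins could cause that drop, and hydroquinone formation and NADH consumption may explain much of the flat trace. Bcd does raise the yield, to about one radical per EtfAB, which free-protein fits could underestimate. Compare preformed semiquinone plus Bcd with the sum of their individual spectra. Given a discrepancy or a flat trace, get your yields from electron paramagnetic resonance, calibrated with semiquinone standards, both with and without Bcd.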